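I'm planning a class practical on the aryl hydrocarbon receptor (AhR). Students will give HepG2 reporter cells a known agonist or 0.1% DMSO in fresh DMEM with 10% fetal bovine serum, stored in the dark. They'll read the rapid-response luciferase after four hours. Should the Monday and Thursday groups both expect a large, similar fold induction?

Best answer: The usual worry would be that four hours is too short, but it suits a rapid-response luciferase. More important is that your negative control contains a whole cocktail besides solvent. If the background already pushes a system the way your treatment does, the treatment's apparent effect shrinks. Sound barely weakens certain mouse auditory synapses, for example, probably because constant spontaneous firing has weakened them already.

In your plates the medium does the pushing, so students may decide that a good agonist is poor, or that one group pipetted badly.

Expect inductions that may be both modest and inconsistent. DMEM alone can yield 200–300 times the reading in phosphate-buffered saline (PBS), dark storage notwithstanding, and the serum suppresses this by widely differing amounts between identical runs. Have students rinse gently, dose in 100 µL of warm calcium- and magnesium-free PBS, incubate for four hours at 37°C, and check attachment before lysis. Pure adult human serum also gives a low background. If they compare agonists, give both groups the same fluid, since switching can reverse which looks strongest.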